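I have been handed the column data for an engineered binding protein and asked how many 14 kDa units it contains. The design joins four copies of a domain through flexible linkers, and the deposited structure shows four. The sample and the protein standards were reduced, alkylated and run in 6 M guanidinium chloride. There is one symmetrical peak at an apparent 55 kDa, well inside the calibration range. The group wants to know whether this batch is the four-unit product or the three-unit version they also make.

The usual move is to divide the apparent mass by the unit mass, and its flaw is that a column sorts by hydrodynamic size. With folded proteins, an elongated particle reads heavy, while a compact or dissociating one reads light. A hexamer can then pass for the tetramer in a crystal structure, and one extra cysteine can change which assembly forms. If I were counting subunits in a native complex, I would check the sequence and redox state and measure mass directly at several concentrations.

Here, though, both sample and standards were reduced, alkylated and run in 6 M guanidinium chloride. They are all unfolded chains, whose size follows their length in much the same way. No assembly remains to fall apart on dilution, and the blocked cysteines cannot link chains. The units I am counting are joined by peptide bonds.

So the ordinary calculation applies: 55/14 is about 3.9. The three-unit version would run near 42 kDa. I will report the four-unit product, with an apparent chain mass of 55 kDa under denaturing conditions.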